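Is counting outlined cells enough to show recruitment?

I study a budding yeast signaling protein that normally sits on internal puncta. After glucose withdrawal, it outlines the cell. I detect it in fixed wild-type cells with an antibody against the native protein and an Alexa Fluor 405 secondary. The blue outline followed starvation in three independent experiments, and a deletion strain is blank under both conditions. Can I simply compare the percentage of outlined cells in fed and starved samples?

Yes, that comparison is appropriate. Blue rings in yeast are suspect when the protein is fused to mTagBFP2, which can produce intermittent false plasma membrane signal. Those rings need reproducing with another fluorescent protein on separate days. You are staining an untagged protein with a dye, so there is no fusion to cause that artifact, and your deletion control supports the antibody's specificity.

Keep fixation and imaging identical, score coded samples, and compare percentages within each experiment. A consistent increase supports recruitment to the periphery during starvation.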